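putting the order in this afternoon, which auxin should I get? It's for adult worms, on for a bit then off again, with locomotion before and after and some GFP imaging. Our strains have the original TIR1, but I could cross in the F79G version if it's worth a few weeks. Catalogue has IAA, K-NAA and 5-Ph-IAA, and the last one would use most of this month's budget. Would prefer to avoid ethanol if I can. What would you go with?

Get K-NAA. It dissolves in water, works with your existing TIR1 strains and is more light-stable than IAA, which is usually made up in ethanol.

Make a 250 mM stock in water, filter sterilise it and freeze aliquots. Add it to NGM cooled to about 55°C for a final 1 mM, and store the plates cold and dark. Many targets are largely gone within a few hours, but recovery needs new protein and can take a day or more in adults. Pilot 0.1, 0.3 and 1 mM and use the lowest dose that depletes fully, since that should reverse fastest. For washout, rinse the worms in M9 and move them to fresh seeded plates.

Depending on the target, behaviour can lag protein loss by hours, so one movement defect may first appear after washout while another recovers. Time each measure's onset on continuous auxin and pick the shortest pulse that gives your defect. Then score them all, plus GFP, at removal and 24 and 48 hours later against age-matched controls.

Include TIR1-only worms on and off K-NAA, because auxin can affect physiology by itself. Keep the time between transfer and tracking constant too, as handling temporarily changes speed.

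The F79G cross is worth it if the original TIR1 is degrading your protein without auxin, which you can check by comparing untreated degron worms with and without TIR1. If they already move worse or have clearly lost tagged protein, switch to F79G with 5-Ph-IAA. It works at around 1 to 5 µM, so a small vial lasts ages, though washout can be slow. Otherwise, save the money and the weeks.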